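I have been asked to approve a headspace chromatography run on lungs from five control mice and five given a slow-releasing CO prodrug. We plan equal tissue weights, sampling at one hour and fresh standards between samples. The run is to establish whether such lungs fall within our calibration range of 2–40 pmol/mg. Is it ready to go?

Detector drift is the usual worry, but the interspersed standards will reveal it.

I notice that I'll be measuring a sum, in which a large resting component can swamp a small new one. Lungs carry their own CO, which is probably why a dose that slows metastasis can look like no dose at all. Anyone selecting doses this way could discard a good one.

But that mistake requires an inference about the drug's share, and I'm making none. The detector receives the total, so the total is what must fit the range. Even indistinguishable groups would answer the question. I'll approve the run as written and compare each reading with the calibration limits.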